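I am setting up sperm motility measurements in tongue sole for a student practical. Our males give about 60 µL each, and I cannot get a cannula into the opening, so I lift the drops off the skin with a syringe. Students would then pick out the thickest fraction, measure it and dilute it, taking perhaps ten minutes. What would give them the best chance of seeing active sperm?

Have them collect into syringes already holding 240 µL of extender, right at the tip. They should take every drop, mix gently, subtract the preload to get the yield, and chill the sample. Your milt probably contains urine whichever fraction they choose, and urine seems to trigger sperm early, so ten minutes of sorting could cost much of the movement. This advice rests on Senegalese sole alone. Before class, check it against dry collection in the same males, alternating which comes first, and score motility immediately and after storage.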